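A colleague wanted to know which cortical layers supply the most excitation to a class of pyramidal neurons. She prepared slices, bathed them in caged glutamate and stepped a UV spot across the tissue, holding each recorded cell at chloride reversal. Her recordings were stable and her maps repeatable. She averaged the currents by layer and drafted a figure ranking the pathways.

The ranking is premature. Her flashes also recruit parvalbumin (PV) interneurons, which fire early and appear to prevent presynaptic excitatory spikes. The loss differs between layers, and no holding potential restores it. Blocking GABA-A receptors would provoke epileptiform activity. She should instead express halorhodopsin in PV cells and map each neuron with and without 593 nm light, running from 7 ms before to 60 ms after each flash. She should rank pathways from the silenced maps and report silenced-to-control ratios by layer. Evidence for the effect is sparse, so those ratios matter.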